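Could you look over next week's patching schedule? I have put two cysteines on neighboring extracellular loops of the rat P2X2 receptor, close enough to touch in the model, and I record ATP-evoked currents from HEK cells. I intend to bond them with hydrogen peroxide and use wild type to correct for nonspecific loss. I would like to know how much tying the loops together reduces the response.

Add both single mutants. Peroxide can suppress current through a lone cysteine, beyond rescue by DTT, so your wild-type correction could exaggerate the link's effect.

On all four constructs, try 1 µM copper sulfate for about 40 seconds, wash, then give 10 mM DTT for one minute. Look for a change confined to the double mutant that outlasts washing and reverses with DTT. Copper can link a pair without inhibiting the controls, but that rests on one ENaC pair, so test wild type first. Take your number from whichever reagent disturbs the controls least.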